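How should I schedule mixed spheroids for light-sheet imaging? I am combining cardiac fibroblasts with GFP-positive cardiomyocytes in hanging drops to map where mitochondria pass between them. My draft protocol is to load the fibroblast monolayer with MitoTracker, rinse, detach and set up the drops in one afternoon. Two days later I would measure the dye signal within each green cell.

Add a day between loading and making the drops. Rinsing clears external dye, but freshly loaded fibroblasts go on shedding it, so neighboring cardiomyocytes can light up without receiving any mitochondria.

Wash the stained monolayer with PBS and five changes of medium. Keep it in dye-free medium at least overnight, ideally 24 hours. Then discard that medium, detach the cells and wash them twice before aggregation.

This timing has support from few cell types. Verify that filtered medium, conditioned by rested donors for two days, leaves cardiomyocyte-only spheroids at background.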